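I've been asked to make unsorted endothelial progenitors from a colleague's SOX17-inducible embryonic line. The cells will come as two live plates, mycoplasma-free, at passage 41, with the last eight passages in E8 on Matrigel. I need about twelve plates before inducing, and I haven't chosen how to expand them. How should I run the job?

I'm inheriting living material, and whatever it has grown used to may show up in my results. Even a sugar-free wash changes how strongly yeast responds to a later dose of azide. In SOX17 programming, the costly past is growth without E8 adaptation, which can leave purity near 60% instead of about 90%.

That requires cells coming from another medium, though, and these have had eight passages in E8. They already meet the conditions under which the method works well.

So I'll do the ordinary thing and expand them in the medium they arrive in, with no adaptation period or media comparison. Once I have twelve plates, I'll switch to induction medium with 500 ng/mL doxycycline for five days, replate on day 2, and add 25 ng/mL FGF2 from then until harvest.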